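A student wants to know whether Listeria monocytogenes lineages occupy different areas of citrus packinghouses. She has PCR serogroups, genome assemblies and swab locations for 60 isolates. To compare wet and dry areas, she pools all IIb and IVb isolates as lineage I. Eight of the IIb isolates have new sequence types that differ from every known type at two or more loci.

**What could distort her comparison?**

Her lineage I pool may contain lineage III, which can be abundant in packinghouses and can carry ORF2819, the IIb marker. Mixing them could hide or create a location effect.

**What should she do first?**

She should place the eight on a neighbor-joining tree of core-genome MLST distances, with references from all four lineages, and regroup them by clear clustering, whatever their serogroup.

**Could she simply relabel all eight as III?**

No. Novelty only raises the question, and IIb usually does indicate lineage I.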